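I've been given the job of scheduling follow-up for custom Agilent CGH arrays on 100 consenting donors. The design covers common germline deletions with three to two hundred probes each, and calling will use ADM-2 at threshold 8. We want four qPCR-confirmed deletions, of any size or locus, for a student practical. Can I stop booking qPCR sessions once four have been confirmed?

Software will be discarding candidates unseen, using a score that some real ones struggle to earn. That generally leaves an incomplete and lopsided collection. Since ADM-2 favours long intervals, many true deletions on a few probes will probably disappear here, and a broad, shallow artifact may make the list. I'd get both frequencies and typical sizes wrong if I estimated them from it.

For those omissions to hurt, though, my answer would have to depend on what was left out. The class needs any four real deletions. A large one teaches the exercise perfectly well, and missing a small one elsewhere can't make a confirmed one less real. The planned qPCR already deals with false calls.

I'll leave the threshold at 8, work through the list, and stop at the fourth confirmation.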